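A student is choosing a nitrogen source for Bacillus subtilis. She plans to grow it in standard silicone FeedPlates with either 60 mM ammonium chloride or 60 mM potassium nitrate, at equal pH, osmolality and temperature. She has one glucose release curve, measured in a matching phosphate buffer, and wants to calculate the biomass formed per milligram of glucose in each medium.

Measurable glucose delivery from standard plates roughly halves with ammonium, levelling off above about 20 mM.

Question 1: Which medium does her curve misrepresent?

It overstates the ammonium medium's feed about twofold. Potassium nitrate causes no reduction.

Question 2: How could that mislead her?

Ammonium could seem the poorer nitrogen source simply because those wells receive less glucose.

Question 3: What should she measure?

She should assay glucose over time in each actual medium without cells, fit mass = rate × time + initial burst, and calculate each yield from its own line.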